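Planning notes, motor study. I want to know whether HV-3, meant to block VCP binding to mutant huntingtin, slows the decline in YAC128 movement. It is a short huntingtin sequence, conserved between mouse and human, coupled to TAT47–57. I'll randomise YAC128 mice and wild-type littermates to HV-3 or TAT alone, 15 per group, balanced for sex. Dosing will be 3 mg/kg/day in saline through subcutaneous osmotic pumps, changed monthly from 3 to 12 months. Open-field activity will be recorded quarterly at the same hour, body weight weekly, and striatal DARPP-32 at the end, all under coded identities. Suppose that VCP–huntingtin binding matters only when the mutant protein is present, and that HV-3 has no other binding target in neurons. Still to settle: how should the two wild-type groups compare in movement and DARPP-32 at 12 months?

I'll trace the peptide from the pump onwards. It sits in saline at body temperature for a month, where some could oxidise, aggregate or stick to the reservoir. Once released, much will be cut by proteases, taken up by peripheral tissues or cleared by the kidneys, leaving a fraction to reach the striatum. These losses could weaken a benefit in YAC128 mice, but they would only push the wild-type groups closer together. Whatever enters wild-type neurons finds, on my assumptions, no consequential interaction to block and no other target.

Could some instead reach antigen-presenting cells and provoke a response over nine months? That is possible, particularly if it aggregates. However, the huntingtin segment is short, matches the mouse's own sequence and is given without adjuvant. The foreign TAT portion is present in both arms, leaving the junction as the main new epitope. To change my endpoints, a response would have to cause sustained illness or striatal inflammation specifically with HV-3. Even if antibodies formed, they would more likely just speed clearance. I think a meaningful effect is unlikely, and weekly weights should reveal substantial systemic illness.

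Finally, the measurements themselves carry the effects of ageing, habituation to the arena, pump weight and repeated surgery. These could lower activity appreciably, but both groups share them, provided testing falls at the same interval after pump changes. None gives me a reason to expect a selective loss of DARPP-32.

I therefore expect HV-3 and TAT-treated wild-type mice to be essentially indistinguishable at 12 months, with similar open-field activity and similar, normal striatal DARPP-32. Activity may fall from the three-month baseline, but it should do so in parallel. I can keep the design as planned.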